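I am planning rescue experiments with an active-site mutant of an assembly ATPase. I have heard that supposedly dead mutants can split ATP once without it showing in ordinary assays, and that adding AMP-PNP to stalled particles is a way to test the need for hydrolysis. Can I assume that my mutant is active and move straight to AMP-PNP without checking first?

Check before investing in particle maturation assays. The evidence favours ATP splitting by human RIOK1 D324A, whose density on matured 40S subunits fits ADP and a phospho-aspartate, but your mutant could be truly inactive.

Follow a single turnover of alpha-labelled ATP over time with wild type, mutant and a binding-deficient control, with and without particles. Measure free phosphate, and denature samples to count the bound ADP that ordinary assays can miss. If your mutant makes more ADP than the control, make buffer versus ATP versus AMP-PNP on stalled particles your next experiment.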